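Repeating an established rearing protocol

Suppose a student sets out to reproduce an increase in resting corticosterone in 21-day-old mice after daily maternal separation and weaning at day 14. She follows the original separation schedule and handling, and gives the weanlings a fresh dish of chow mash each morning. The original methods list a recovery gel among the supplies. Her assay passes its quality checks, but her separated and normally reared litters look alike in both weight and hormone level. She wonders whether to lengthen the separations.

Data like these arise when early-weaned pups are adequately fed. Moistened complete chow usually leaves growth and resting corticosterone close to normal. Pups living solely on a recovery gel that is low in protein and fat and lacks vitamins tend to be lighter and have more corticosterone, plausibly because they are malnourished. Changing the food can thus remove the whole effect, and longer separations would leave that mismatch in place.

The student should first establish the original product, formulation, amount, feeding window and chow access. Even offering chow beside gel weakens the response. She should then run several litters each of normally reared controls, separated pups on mash and separated pups on the matched gel, with humane endpoints for poor growth. Comparing litter means and plotting hormone against weight within diet and sex provides a local check, which matters because the evidence covers one strain at one age.

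A rise found only on gel should be described as combined separation and nutritional stress. To study separation in well-fed animals, she should keep the mash and consider measuring behavior or stress reactivity.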